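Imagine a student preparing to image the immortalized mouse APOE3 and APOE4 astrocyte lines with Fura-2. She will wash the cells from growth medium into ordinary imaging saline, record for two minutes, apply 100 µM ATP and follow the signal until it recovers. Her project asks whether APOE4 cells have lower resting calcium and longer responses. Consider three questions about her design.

1. What would a hasty reading of her traces get wrong?

It would take their similar heights to mean that the lines handle calcium alike. In 10% fetal bovine serum, APOE4 peaks are about 2.5 times as high, but APOE3 peaks rise to match within 2-5 minutes of serum removal. A project comparing peak heights therefore needs serum in the bath throughout.

2. Does her project need that change?

It does not, because her endpoints are resting calcium and response duration. The lower resting level and longer responses of APOE4 cells show both in serum and in saline. Discarding her protocol because of the effect on peaks would be needless.

3. How should she carry out the work?

She should average the Fura-2 ratio before ATP to get each cell's resting value. She should then measure duration by one fixed rule, such as the time spent above half of that cell's peak rise. After averaging within coverslips, she can compare the genotypes on those two measures, recording everything in her ordinary saline as planned.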